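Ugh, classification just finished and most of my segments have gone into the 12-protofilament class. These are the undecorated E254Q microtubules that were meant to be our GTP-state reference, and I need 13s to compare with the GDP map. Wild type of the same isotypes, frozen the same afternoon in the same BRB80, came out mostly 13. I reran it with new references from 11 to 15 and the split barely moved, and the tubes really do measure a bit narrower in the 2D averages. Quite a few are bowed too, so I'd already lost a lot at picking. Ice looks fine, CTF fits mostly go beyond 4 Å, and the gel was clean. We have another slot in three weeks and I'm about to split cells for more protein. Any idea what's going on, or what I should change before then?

The 12s are probably real. E254Q itself tends to make curved, 12-protofilament microtubules, and your reclassification and narrower averages argue against a processing error. Even its 13s probably understate the GTP cap's lattice expansion.

Split the cells, but express E254N too, starting now if you need virus. Mixing the mutants gives straight, mostly 13-protofilament GTP microtubules, probably because neither mutant's distortion repeats throughout the lattice.

Start with 20% E254Q and 80% E254N in glycerol-free BRB80 with 1 mM GTP. That ratio is for human α1B/βIII, so test 5 to 30% Q by TIRF for wild-type growth speed, straightness and even EB3 binding. Freeze undecorated, and screen a small cryo dataset before your slot if possible.

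If E254N won't be ready, try these with leftover protein, though extensions may revert to 12:

1. Grow from short, sparse, mostly 13-protofilament seeds, such as wild type stabilized with taxol after assembly and washed. Check them first, since taxol can shift the distribution. GMPCPP seeds are mostly 14.
2. Suppress spontaneous nucleation. Spin the mutant cold, try roughly 0.5 to 5 µM, and use the highest concentration that leaves a seedless control nearly empty. Label the seeds to confirm that extensions dominate.
3. Use cut tips or grow on the grid to avoid extra bowing.

EB3 or doublecortin can favour 13 during assembly, but both influence the lattice, so you would need an equally decorated GDP sample.

Meanwhile, refine the 12s and 13s separately. The minority class tells you how much more data would suffice, and symmetry expansion of the 12s allows a dimer-level comparison, though twist and lateral contacts need matched protofilament numbers.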